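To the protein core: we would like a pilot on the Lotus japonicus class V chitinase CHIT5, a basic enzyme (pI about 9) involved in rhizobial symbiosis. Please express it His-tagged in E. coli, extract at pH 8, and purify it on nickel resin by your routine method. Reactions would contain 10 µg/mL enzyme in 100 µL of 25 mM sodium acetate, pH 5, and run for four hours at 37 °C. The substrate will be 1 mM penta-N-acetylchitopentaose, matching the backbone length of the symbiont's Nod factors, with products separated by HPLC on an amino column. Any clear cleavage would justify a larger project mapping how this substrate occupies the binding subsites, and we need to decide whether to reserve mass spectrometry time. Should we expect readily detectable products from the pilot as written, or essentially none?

An amino column with the usual low-wavelength UV detection sees the acetamide groups, so cleavage would redistribute signal from the pentamer into earlier peaks, probably dimer and trimer. Even 10% conversion would give about 100 µM of each, which is normally easy to see. Acetate and residual imidazole also absorb there and could obscure an early peak, but they would not produce oligomer peaks that grow as the pentamer shrinks.

Could there be too little activity? Assuming a mass near 40 kDa, you have 0.25 µM enzyme, so 10% conversion takes 400 turnovers in four hours, or fewer than two per minute. That is slow for a chitinase and leaves room for partial misfolding or gradual inactivation at 37 °C. Extraction one unit below the pI is not a particular solubility concern in a normally salted nickel buffer, and pH 5 suits plant chitinases.

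The more serious question is whether a symbiotic enzyme needs the Nod factor's lipid chain, which your substrate lacks. Such specialization is possible, but a role in symbiosis does not establish it. Class V enzymes belong to glycoside hydrolase family 18, whose clefts generally bind consecutive acetylated sugars, and a pentamer is ordinarily long enough to span the cleavage site. Nothing you describe suggests that CHIT5 has lost this ability.

Could something else make the same products? Laboratory E. coli expresses little chitinase under routine conditions, and nickel purification should reduce it further. Spontaneous hydrolysis at pH 5 over four hours is negligible. Neither is a likely source of substantial cleavage.

I would expect readily detectable products, mainly chitobiose and chitotriose, with roughly 85% confidence. Run the pilot as written, include a zero-time sample to identify buffer peaks, and reserve the mass spectrometry time.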